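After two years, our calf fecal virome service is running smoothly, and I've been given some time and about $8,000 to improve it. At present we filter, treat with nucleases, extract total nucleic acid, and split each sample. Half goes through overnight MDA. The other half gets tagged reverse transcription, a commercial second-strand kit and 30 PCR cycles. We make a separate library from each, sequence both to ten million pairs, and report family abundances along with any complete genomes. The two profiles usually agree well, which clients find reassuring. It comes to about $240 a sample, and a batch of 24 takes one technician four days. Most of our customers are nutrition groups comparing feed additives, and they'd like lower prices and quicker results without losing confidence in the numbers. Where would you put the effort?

I'd work toward one library per sample, starting with why your profiles agree. MDA amplifies DNA, while the RT half should reveal calf RNA viruses such as astroviruses, kobuviruses and rotaviruses. With no DNase after extraction, your RT half can copy DNA too, so you may be measuring the DNA virome twice. MDA strongly favors small single-stranded circles, and Microviridae can dominate just as much after tagged RT-PCR, with or without a second-strand kit, probably because ssDNA accepts primers while dsDNA stays closed. Agreement could therefore reflect a shared bias. This may not hold in every lab, so test it on your samples.

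First, check existing data, which costs nothing. If the RT libraries are full of Microviridae, circular DNA viruses or tailed phages, both halves are reading DNA. Also check that the comparison isn't restricted to shared families, and repeat it without Microviridae and Caudoviricetes to expose masked differences. Then spend about $1,500 running six extracts through the RT method with and without DNase to see what's being buried.

Put about $4,500 into testing a single workflow on 12 archived samples in duplicate, plus blanks and a mock community containing RNA, ssDNA and dsDNA viruses. I'd use total nucleic acid, random-primed RT, second-strand synthesis and a low-input, ssDNA-compatible library kit at roughly 12 to 16 cycles, dropping MDA and the tag PCR. Denature before RT to recover rotavirus. Judge it and your old profiles against qPCR on unamplified extract and replicate precision. If yields are too low, keep tagged amplification with the fewest cycles that work, accepting that Microviridae may stay high. In that case, try split samples without the second-strand kit or any cleanup before PCR, since leftover tagged primer can supply the second tag.

Use the remaining $2,000 for routine spike-ins, such as MS2 and ssDNA and dsDNA phages absent from your samples, and a frozen reference pool. Also subsample old data to two, three and five million pairs to see where treatment effects and genome recovery suffer.

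One library could plausibly save a third of the cost and about a day. Clients interested only in phages could have a DNA-only library without MDA, using an ssDNA-compatible kit, with a DNase-treated RNA library as an extra. Finish ongoing trials on the old method, because abundances will shift, and stop presenting the agreement as validation.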